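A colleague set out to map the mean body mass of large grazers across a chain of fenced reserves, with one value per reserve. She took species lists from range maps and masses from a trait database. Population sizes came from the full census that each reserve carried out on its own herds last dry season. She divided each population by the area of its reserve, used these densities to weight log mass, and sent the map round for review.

The calculation is sound and should go forward as written.

Dividing a population by an area does deserve a second look. It causes trouble when a species' entire population is spread over its entire range, so that one density is assigned to places where the animal is plentiful and places where it barely occurs. Such weights can put the wrong species in charge of a local mean. In that situation, a simple average across the species present is the better starting point.

Her populations, however, were censused separately in each reserve, and the reserve is also the unit being mapped. Her densities are therefore measurements of local abundance. With N as a species' census total, A as the reserve's area and t as log mass, she has calculated Σ(N/A)t/Σ(N/A). The area cancels, leaving ΣNt/ΣN, which is exactly the mean over the animals counted. Treating all species alike would discard that information and give a handful of buffalo the same influence as a large herd of impala. I recommend no change to her weights.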